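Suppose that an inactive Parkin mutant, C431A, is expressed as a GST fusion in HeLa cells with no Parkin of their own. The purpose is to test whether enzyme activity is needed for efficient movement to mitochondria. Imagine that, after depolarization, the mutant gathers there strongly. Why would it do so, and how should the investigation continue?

What lets the mutant gather?
The tag does. Dimeric GST, like oligomeric Ash, bypasses the ubiquitination feedback normally needed for efficient recruitment.

How does the tag achieve this?
Phospho-ubiquitin binding is required, because A320R abolishes the rescue. Self-association probably brings in extra Parkin or strengthens binding. Less likely, the tag loosens Parkin's closed shape.

Which experiment answers the original question?
Use HA alone or EGFP, which leave the defect visible. Compare similarly expressed mutant and wild type after 3 hours of 10 μM valinomycin, with DMSO controls.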